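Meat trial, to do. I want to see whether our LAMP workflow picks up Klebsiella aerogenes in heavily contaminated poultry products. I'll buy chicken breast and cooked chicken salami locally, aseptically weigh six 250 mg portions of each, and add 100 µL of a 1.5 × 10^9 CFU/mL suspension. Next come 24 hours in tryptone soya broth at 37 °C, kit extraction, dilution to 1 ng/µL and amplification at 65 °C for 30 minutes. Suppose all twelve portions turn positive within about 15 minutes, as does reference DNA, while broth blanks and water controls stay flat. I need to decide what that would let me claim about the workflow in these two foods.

I'll work out the dose first. Each portion receives 1.5 × 10^8 CFU, or 6 × 10^8 CFU per gram, before a day of enrichment. If the spike dominates the extract, each nanogram holds roughly 10^5 genomes, so positives within 15 minutes are what I'd expect.

Could the meat itself supply the signal? Retail chicken can carry Klebsiella and its relatives, and broth and water blanks don't test for that. However, fresh breast at roughly 10^3 to 10^6 bacteria per gram starts outnumbered at least several hundredfold, and cooked salami usually carries fewer. The spike needs only a few doublings to fill the broth, so it should remain abundant. For background to explain everything, the assay would have to miss that target while amplifying reference DNA and reacting quickly with something else in all twelve portions. That seems unlikely, although I still wouldn't know whether unspiked meat reads negative.

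I also can't infer much about sensitivity or inhibition. Enrichment, purification and dilution give abundant, clean template, which could hide substantial losses. That limits the claim, but my question concerns heavy contamination with this whole workflow.

I could claim that the workflow gave positive results in six of six portions of each product spiked with K. aerogenes at about 6 × 10^8 CFU/g, within about 15 minutes of amplification after 24 hours of enrichment and extraction. That is a fair proof of principle. Claiming specificity in these foods would need unspiked portions processed alongside, and claiming useful sensitivity would need much lower inocula.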